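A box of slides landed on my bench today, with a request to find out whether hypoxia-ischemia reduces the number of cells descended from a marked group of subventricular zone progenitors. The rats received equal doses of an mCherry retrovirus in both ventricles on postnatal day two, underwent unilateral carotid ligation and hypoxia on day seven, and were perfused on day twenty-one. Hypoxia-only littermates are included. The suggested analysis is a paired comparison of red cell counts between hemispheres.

Could the two sides have started with different numbers of labeled founders? That would worry me if the virus had gone in shortly after the insult, when the dividing progenitors it infects are depleted. These pups were injected five days before injury, however, so both sides were healthy during labeling and should have started alike.

I will run the paired comparison as suggested, counting matched sections and checking the contralateral values against the littermates. A consistent shortfall on the injured side can be read as reduced survival or expansion of the marked population.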